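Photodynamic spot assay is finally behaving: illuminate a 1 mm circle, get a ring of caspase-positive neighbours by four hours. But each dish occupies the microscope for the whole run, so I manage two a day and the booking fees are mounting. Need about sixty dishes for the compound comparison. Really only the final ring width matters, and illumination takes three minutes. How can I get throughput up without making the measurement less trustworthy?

If the ring survives moving the dish, use the microscope only for illumination, then return each dish to the incubator and fix it at four hours. Staggering dishes ten minutes apart gets twelve through a two-hour booking, so sixty take five sessions plus batch imaging.

First compare three or four carried dishes against on-stage ones, each with unilluminated controls. Stirring may narrow the ring by diluting messengers relayed between cells, a loss that equal handling would not correct. If widths differ, test a gentle slide into a small incubator beside the microscope, or a multiwell plate left on stage with slow moves between wells.

Mark the spot position underneath beforehand, fix in 4% formaldehyde for 15 minutes, and stain for cleaved caspase-3 unless your probe is fixable. Dying cells detach easily, so add concentrated fixative straight to the medium. Keep dishes dark, randomise compound order, and include vehicle controls every session.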